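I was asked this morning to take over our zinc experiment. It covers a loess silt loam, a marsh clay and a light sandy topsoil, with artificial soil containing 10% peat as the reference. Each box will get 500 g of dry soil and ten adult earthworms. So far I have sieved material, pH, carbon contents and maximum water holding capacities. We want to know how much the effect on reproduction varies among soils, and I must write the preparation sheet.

The decision that matters most is how to make these soils equally moist for a worm. Using 40–60% of capacity works for the reference, but could put the clay near pF 3, where cocoon production may cease. Since pF is log10 of suction in hPa, that is tens of times the suction I want. I'll give them all one pF.

1. I'll pack three samples of each soil as in the boxes and determine dry bulk density.

2. After saturating them, I'll measure equilibrium water content at several points between pF 0 and at least 2.5, using a suction table and pressure plate.

3. I'll fit θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n) by least squares. Here θ is volumetric content, h is suction, θr and θs are residual and saturated contents, and α and n control shape. If clay aggregates spoil the fit, I'll use a weighted sum of two curves.

4. My target is the reference's pF at 55% of capacity, which should be about 1.6 (−40 hPa).

5. I'll convert each θ there using w = θ × water density/dry bulk density. A box needs 500 g × (w − existing gravimetric content), counting the zinc solution. The natural soils will probably land around 65–80% of capacity. I'll document that and resist trimming it back to 60%.

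6. The zinc goes into barely moist soil. I'll add the remaining water box by box without stirring, to avoid compaction.

7. Two days later, I'll check water content and suction in spare boxes without worms, then maintain water content within 10% of target.

Only a few soils support pF 1.6, so I'll see whether control juvenile counts are comparable before trusting the comparison. Zinc toxicity may still differ considerably through pH and organic carbon, and those are the differences we want to measure.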